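When a 12-membered syringolin B-type lactam is closed by phosphonate olefination, the position of a 2,4-dimethoxybenzyl (Dmb) group can decide whether the ring forms. In at least one phenylalaninol-derived lysine phosphonoacetamide, Dmb on the lysine ε-nitrogen roughly quadruples the yield over the Dmb-free precursor, to about 80%. On the amide beside the aldehyde, the same group prevents closure and leaves unreacted aldehyde. Treating the two amides as interchangeable sites for a cyclization aid can therefore cost you the whole precursor synthesis.

The cause of this failure is unproven. Dmb might shield the aldehyde, or it might favour a chain shape that cannot close. Either way, put it on the ε-nitrogen by default, at the cost of installing and later removing it. Methyl there helps much less. The installation and cyclization conditions below are workable, though not known to be the best.

1. Protect the lysine α-amine with Cbz. Fmoc is nearly as good for cyclization, but Boc roughly halves the yield.
2. Reductively aminate the ε-amine with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol at 40 °C overnight. You will need to choose the amount of reductant.
3. Acylate with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ (1 equivalent) in aqueous dioxane. Then couple the acid to your amino alcohol (1.2 equivalents) with PyAOP and diisopropylethylamine (1.2 and 2.4 equivalents) in dichloromethane.
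4. Oxidize the alcohol with Dess-Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes, then wash with thiosulfate/bicarbonate and dry.
5. Add the crude aldehyde over 2 hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, reaching about 5 mM. Stir overnight at room temperature.
6. Remove Dmb and Cbz together with 9:1 TFA/thioanisole at 50 °C for 4 hours. Attach acid-labile side chains afterwards.

For Cbz-protected precursors in solution, the benefit of ε-Dmb holds across several alkyl and benzylic side chains, giving roughly 80–90% against 20–60% without it. The ring also closes with a Dmb-type resin linker on that nitrogen, though substantial dimer forms.

The more unsaturated syringolin A ring reportedly closes in about 80% yield without Dmb. For that ring, other ring sizes or other closure reactions, the effect of either placement is unproven. If such a ring closes poorly, cyclize the ε-Dmb and Dmb-free precursors side by side on a small scale. Compare yields of cyclic monomer by crude NMR against an internal standard, using LC-MS to distinguish monomer from dimer. If Dmb gives clearly more, scale it up. Otherwise, leave it out.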